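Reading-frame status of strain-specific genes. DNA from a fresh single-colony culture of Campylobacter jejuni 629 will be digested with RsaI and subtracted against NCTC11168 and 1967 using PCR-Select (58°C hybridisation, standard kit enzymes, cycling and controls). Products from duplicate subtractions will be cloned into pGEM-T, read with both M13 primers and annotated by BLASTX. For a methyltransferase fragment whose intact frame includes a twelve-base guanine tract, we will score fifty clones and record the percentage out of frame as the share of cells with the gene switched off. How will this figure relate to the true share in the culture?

Each clone reports a cell's tract length only if that length survives copying. Twelve consecutive guanines slip readily in Campylobacter, and they also slip during PCR. PCR-Select involves roughly forty cycles across two rounds, enough for a substantial fraction of products to lose or gain a base, and propagation in E. coli can add further changes. Each clone captures one product molecule, errors included. Reading both strands merely confirms that clone's sequence, and duplicate subtractions share the bias.

A fresh culture founded by an in-frame cell should be mostly on, with perhaps a few percent of cells switched off. Almost every slip takes an intact tract out of frame, while few off templates are available to be restored, so artefacts could easily outnumber real variants.

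To measure this background, take a verified G12 template through the same amplification and cloning. Better, estimate the share by PCR-free sequencing of genomic DNA with a homopolymer control.

The clone percentage will overestimate the true share of switched-off cells, probably substantially.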